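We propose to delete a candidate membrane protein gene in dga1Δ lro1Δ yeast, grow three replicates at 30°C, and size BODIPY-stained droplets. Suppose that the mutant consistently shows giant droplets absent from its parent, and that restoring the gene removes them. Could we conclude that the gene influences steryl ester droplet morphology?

Review. This resembles tests that ask too little of a system to expose a fault. Grey mould mutants with poor antioxidant defences, for instance, infect detached tomato leaves almost normally, possibly because those leaves fight back weakly. Likewise, yeast making only steryl esters have so few, small droplets at 30°C that even seipin loss looks mild, whereas 24 hours at 37°C makes it pronounced.

That insensitivity misleads when a missing or small difference is taken to mean that a gene is unimportant. Here the supposed difference is plain, and the claim is only that an influence exists. The assay might understate it, but that cannot undo a reproducible, rescued defect. The conclusion would stand. Proceed at 30°C as proposed.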